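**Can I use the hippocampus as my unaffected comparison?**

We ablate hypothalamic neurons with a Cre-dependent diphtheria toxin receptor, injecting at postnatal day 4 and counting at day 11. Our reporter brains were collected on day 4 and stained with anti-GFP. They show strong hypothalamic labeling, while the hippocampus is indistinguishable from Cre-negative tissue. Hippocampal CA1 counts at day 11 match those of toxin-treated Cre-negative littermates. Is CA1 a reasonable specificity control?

**Best answer:** Yes, CA1 is a sensible choice, and you can proceed with the comparison you planned.

The time to distrust a negative reporter is when it was examined only at the end of the experiment. Weak fluorescence can disappear during development even though the DNA stays recombined, so a population that was vulnerable on injection day may later look untargeted. One then has to go back to the dosing age and also search the intervening days for a brief wave of death.

Your reporter brains come from day 4, which is when you inject. They already show that CA1 was unlabeled at the relevant age, and your survivor counts agree. You have no reason to repeat the mapping to justify this control.

Present CA1 beside the hypothalamic target, using equally sized counting windows at matched levels. For each region, report 100 × ablated count / control count, with its uncertainty across animals. State the reporter age in the legend, and describe CA1 as showing no detectable change.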